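A microbiologist seeing dark clumps in a culture would naturally call them biofilm. Yet when viruses burst bacteria, even strains that make no biofilm matrix can clump, possibly pushed together by released polymers. Software that counts dark objects then hides their defect.

Protein microscopists face a similar temptation. Evenly spaced bumps on purified septin filaments look like parts of the protein, but are probably bacterial lipid carried through purification. In both fields, a picture is being asked to establish what something is made of.

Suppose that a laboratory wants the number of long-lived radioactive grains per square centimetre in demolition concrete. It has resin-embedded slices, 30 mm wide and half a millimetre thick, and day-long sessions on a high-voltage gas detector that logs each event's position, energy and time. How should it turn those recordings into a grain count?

The grains will be known only as dots on a map, and so simple a mark can have several origins, all of which swell the total. The counterpart of the clump or lipid bump is the surface air pocket. In sections over about 100 µm thick, pockets can create faint spots without radioactivity, probably as charge builds and discharges. If concrete behaves this way, it will seem to hold more grains than it does.

Biologists can turn to a stain or chemical assay, but the most useful test here is the clock. Energy spectra cannot reliably separate the spots, and shifting the slice carries its pockets along. The laboratory should thin below 100 µm where possible, then plot every spot's counts across about 25 equal intervals. Pockets typically climb for hours before flattening, while dust and electronic artifacts die away. Only spots with ample counts and a steady rate should go forward as grains for elemental mapping.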